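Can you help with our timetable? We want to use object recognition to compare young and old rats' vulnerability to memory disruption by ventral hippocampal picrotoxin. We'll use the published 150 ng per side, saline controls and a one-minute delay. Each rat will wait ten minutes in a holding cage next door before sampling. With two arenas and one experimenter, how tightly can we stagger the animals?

Overlapping the animals leaves each one unwatched just as its treatment takes hold. That assumes the dose does nothing you need to see. Brief adverse effects leave no label on a final score, so when nobody records them, their influence gets assigned to whatever the experiment was about.

If your old rats tolerate the infusion less well and inspect the objects less, you could conclude that ageing makes memory more fragile. I don't know whether tolerance differs by age, but this timetable could hide it.

Despite its subconvulsive reputation, that dose can give most rats wet dog shakes, cause occasional seizures and reduce sampling, even without aversive stress. The same goes for 100 ng. These are leading, if unconfirmed, explanations for lost preference. Results elsewhere are mixed, so book a pilot in both age groups and lower the dose if signs appear.

Signs emerge 5–30 minutes after infusion. Run one rat at a time, watched from infusion through testing and for at least 30 minutes, and overlap them only if you recruit a second observer. Allow scoring time to compare sampling across ages and treatments, and to see whether deficits track the signs. Also reserve counterbalanced muscimol sessions to test dependence on your target region, since dorsal inactivation can impair recognition after just one minute.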